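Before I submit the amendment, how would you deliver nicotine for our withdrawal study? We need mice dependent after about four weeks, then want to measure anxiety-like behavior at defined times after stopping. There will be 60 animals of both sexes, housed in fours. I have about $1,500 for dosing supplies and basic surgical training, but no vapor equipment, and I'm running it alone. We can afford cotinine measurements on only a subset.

I'd use nicotine in the drinking water. Minipumps give more precise dosing and offset, but 60 would likely consume your whole budget or more, and repeated daily injections add workload and stress that confounds anxiety testing.

For C57BL/6 mice, ramp from 50 to 100 to 200 µg/mL, calculated as free base, over the first week, then hold for three to four weeks. Use 2% saccharin for both nicotine and control cages, match the pH, and replace the light-protected bottles twice weekly. Weigh mice and bottles, daily during the ramp, and step back if weight or drinking falls.

Start withdrawal by swapping to saccharin alone, staggering cages across days to keep test intervals equal. Swap at lights-on, because mice drink mainly at night and clear nicotine quickly, so by afternoon withdrawal may already have begun. Make 24 hours your main time point and use a different test at 48 hours, since the plus maze doesn't repeat well. Score somatic signs to support dependence. Measure cotinine in one mouse per nicotine cage at the end of the dark phase in week three.

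The main catch is that cage is your experimental unit, and you have only 15. Request 64 mice for four cages per sex per treatment, and include cage in the analysis.

Also put two fallbacks in the amendment: mecamylamine, 1 to 2 mg/kg subcutaneously, for sharply timed withdrawal, and minipumps at 24 mg/kg/day in a smaller cohort if oral exposure proves inadequate.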